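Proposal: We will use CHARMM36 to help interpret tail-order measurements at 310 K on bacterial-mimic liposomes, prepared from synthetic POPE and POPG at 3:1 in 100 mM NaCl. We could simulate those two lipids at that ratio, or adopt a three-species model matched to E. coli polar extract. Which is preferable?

Review: A very short ingredient list makes me ask what was left out. Stripping a natural blend to its major components can make it too orderly, probably by altering proportions and removing misfits. For E. coli extract, especially when cold, modellers can compensate by preserving saturation with a doubly kinked lipid and replacing 18:1 Δ11 with Δ9. The evidence across labs is mixed, so check that if you ever model an extract.

That problem requires something to have been omitted, and your liposomes contain exactly two species. Their 50% saturation and limited variety are real properties of the sample. Take the first option, and simulate 3:1 POPE:POPG at the experimental temperature and salt concentration.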